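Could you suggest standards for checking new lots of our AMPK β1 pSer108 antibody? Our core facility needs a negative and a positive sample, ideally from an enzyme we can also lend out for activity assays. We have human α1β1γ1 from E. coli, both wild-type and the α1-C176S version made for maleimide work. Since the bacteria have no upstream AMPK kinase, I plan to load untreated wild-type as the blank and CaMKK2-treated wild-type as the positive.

Your proposed blank could make a good antibody look nonspecific, because wild-type phosphorylates its own Ser108 in bacteria, to roughly 60%. Use untreated C176S, which lacks detectable pSer108 without any phosphatase step. For the positive, incubate another aliquot with CaMKK2 and MgATP until the signal plateaus, since the activated mutant can autophosphorylate. Load equal amounts and probe total β1 alongside. This property is not widely replicated, so verify both standards by mass spectrometry. Tell borrowers that the untreated mutant should respond poorly to A-769662 alone but be activated when AMP is added too.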